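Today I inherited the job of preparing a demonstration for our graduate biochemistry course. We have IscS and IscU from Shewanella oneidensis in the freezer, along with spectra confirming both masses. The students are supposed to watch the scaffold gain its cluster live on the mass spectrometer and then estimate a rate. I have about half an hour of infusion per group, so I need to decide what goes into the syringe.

Most people would reach for ammonium acetate and add more enzyme if little happened. I would lose twice that way, because acetate inhibits IscS-driven assembly and surplus IscS crowds the spectrum with +32 Da sulfur adducts.

I will make up 200 mM ammonium formate at pH 8.0, deoxygenate it, and exchange both proteins in the glovebox. Each syringe gets 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS going in last.

I still cannot assume full speed. Formate supports assembly less well than Tris/NaCl, and I do not know the gap for this organism. Before class, I will follow two sealed anaerobic cuvettes at 456 nm, one in formate and one in 50 mM Tris, 150 mM NaCl, pH 8.0. Dividing the first initial slope by the second tells me what fraction of the rate survives.

The students will get both traces, overlay their cluster-bound fractions on the formate one, and label their rates as specific to that buffer.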